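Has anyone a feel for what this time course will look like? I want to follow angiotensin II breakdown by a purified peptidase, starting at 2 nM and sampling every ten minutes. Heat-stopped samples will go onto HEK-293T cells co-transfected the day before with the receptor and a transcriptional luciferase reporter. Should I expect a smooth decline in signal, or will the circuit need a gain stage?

Think about how your detector cells get their genes. An overnight transfection loads some heavily and others barely at all, and a population like that can have quite a different working range from one expressing the same parts steadily.

For this receptor and host, the transient EC50 can be upwards of a hundred times higher, probably because the uneven loading upsets receptor levels and background. Your starting 2 nM may thus already be at the foot of the curve. I'd expect a nearly flat trace close to vehicle, which would hide the enzyme's activity and seem to call for more gain. The exact shift is uncertain, and tweaking DNA amounts may well not rescue it.

Get the receptor into the genome before judging the circuit. Use Sleeping Beauty with a resistance marker, select for roughly ten days, and transfect your reporter into the resulting pool. Most of the improvement comes without cloning. Measure that pool's EC50 with 24-hour exposures from 1 pM to 10 µM, then check that 2 nM and your expected later concentrations give distinct signals in digestion buffer diluted as your samples will be. Add gain only if stable cells can't resolve them.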